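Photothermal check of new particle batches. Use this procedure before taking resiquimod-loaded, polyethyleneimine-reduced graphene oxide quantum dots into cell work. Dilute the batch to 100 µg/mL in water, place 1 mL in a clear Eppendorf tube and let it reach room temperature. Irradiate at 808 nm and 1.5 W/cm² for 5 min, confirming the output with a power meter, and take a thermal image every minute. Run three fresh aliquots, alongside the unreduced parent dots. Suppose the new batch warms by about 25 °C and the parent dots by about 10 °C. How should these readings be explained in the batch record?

I start by following one dot through the procedure. It is diluted into water and waits at room temperature, where its charged polyethyleneimine coat should keep it dispersed and nothing should undo its reduction. When the laser comes on, its restored conjugated carbon network absorbs 808 nm photons and passes their energy to the water almost instantly as heat. It repeats this for five minutes, with warming slowing as the tube loses more heat. At roughly 45 to 50 °C it may shed some resiquimod, but the drug does not absorb at this wavelength and the carbon core remains intact. Each aliquot is fresh, so none carries a history of heating.

Could the water or tube be supplying the warmth instead? Water absorbs only about 2% of 808 nm light per centimetre, and clear polypropylene absorbs very little. Assuming a beam of roughly 1 cm², about 450 J arrives in five minutes, of which water takes up around 9 J. That warms 1 mL by roughly 2 °C before losses, whereas a 25 °C rise needs at least 105 J. The background would have to be about ten times larger to explain that reading. It is also shared by the parent dots in the same kind of tube, so it cannot explain the 15 °C gap.

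I would record the readings as photothermal heating by the particles: "At 100 µg/mL in water, under 808 nm irradiation at 1.5 W/cm² for 5 min, the batch warmed by about 25 °C, versus about 10 °C for the unreduced parent dots. The greater heating is consistent with increased near-infrared absorption following reduction. Both values include a small water and tube contribution, estimated at roughly 2 °C or less." The batch shows the expected photothermal enhancement and, on this criterion, can go forward to cell work.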